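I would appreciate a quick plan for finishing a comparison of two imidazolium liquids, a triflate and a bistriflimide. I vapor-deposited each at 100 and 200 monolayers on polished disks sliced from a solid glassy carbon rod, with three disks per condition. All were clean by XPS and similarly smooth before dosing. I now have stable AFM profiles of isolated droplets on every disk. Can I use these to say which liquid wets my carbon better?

Yes, you can compare the angles directly. Attributing droplets to carbon becomes risky when the carbon is a thin evaporated layer on something like indium tin oxide, because the liquid can move that layer and expose the support. One then has to find a dose the layer survives. Your disks were cut from solid glassy carbon, so there is no underlying support to expose and no need for that search.

Flatten each scan using the areas between droplets. Select nearly circular droplets that are clear of polishing scratches and much wider than the tip. Fit spherical caps, and obtain each angle from θ = 2 arctan(H/a), where H is the height and a is the footprint radius.

Average within each disk, then use the three disk means to estimate the uncertainty for that condition. Compare the liquids at matching doses and over similar droplet sizes, keeping both the 100 and 200 monolayer data. If one liquid gives consistently smaller angles, beyond the scatter between disks, report that it wets your polished glassy carbon better.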